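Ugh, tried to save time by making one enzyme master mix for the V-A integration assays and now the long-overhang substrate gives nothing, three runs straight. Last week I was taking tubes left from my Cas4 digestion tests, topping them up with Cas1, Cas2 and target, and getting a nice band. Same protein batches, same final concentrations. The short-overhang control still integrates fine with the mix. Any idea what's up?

You've probably lost an accidental pre-trimming step. Last week Cas4 had the DNA to itself first, whereas now it's with Cas1 from the start. With separately purified V-A proteins, Cas1 can shut off trimming, perhaps by shielding the DNA or binding Cas4 itself. The short substrate needs no trimming, so it still works.

Use two mixes. Incubate Cas4 with the prespacer using the concentration, time, temperature and buffer from your digestion tests, then add Cas1, Cas2 and target. Run this beside the all-in-one version, and check a sample for trimming on a denaturing gel before the second addition.

If the band doesn't return, copy the old tubes exactly, including their starting volume, any heat stop and time spent sitting around, since Cas4 was more concentrated before the top-up. If there's still no trimming, thaw a fresh Cas4 aliquot and use fresh DTT. If you want a single mix long term, try co-expressing and co-purifying all three proteins.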